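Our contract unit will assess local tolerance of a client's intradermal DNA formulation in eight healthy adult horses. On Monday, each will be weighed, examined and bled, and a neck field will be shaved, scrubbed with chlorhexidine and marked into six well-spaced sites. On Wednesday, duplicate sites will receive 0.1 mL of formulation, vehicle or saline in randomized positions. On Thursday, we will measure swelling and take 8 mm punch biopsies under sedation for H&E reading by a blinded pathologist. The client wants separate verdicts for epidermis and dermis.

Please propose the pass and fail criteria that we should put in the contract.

The epidermal verdict is the harder one to promise. Equine epidermis is only a few cell layers thick, around 0.05 mm, and shaving followed by scrubbing can readily injure it. Thursday's biopsies come about 72 hours later, when reparative thickening, parakeratosis and crusting could be near their height, while the formulation will have had just 24 hours to act from below. I cannot say how marked that background will be, but it could fail a harmless product on absolute scores or conceal mild irritation in a comparison with saline.

The dermis is less vulnerable. A 0.1 mL bleb is about a centimetre across, so a centred 8 mm punch samples it well. The fluid should disperse within hours, saline sites account for needle trauma, and spacing and randomization deal with spread and position. Eight horses can reveal common reactions, though not rare ones.

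I would replace Monday's shave and scrub with clipping to about 1 mm and a gentle saline rinse. For the contract, grade each layer from 0 to 4, average the duplicates, and compare formulation with saline within each horse. The epidermis passes if at least seven horses show no more than one grade of excess and there is no formulation-related ulceration or necrosis beyond the needle track. The dermis passes if at least seven show no more than one grade of excess inflammation or oedema and 2 mm of extra skinfold thickness, with no formulation-related necrosis or vasculitis. Otherwise the layer fails, with vehicle sites indicating whether the carrier is responsible. A layer should instead be declared not assessable if its saline sites reach grade 2 in more than two horses. These thresholds are judgments to agree with the client, and they cover single-dose tolerance at 24 hours.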